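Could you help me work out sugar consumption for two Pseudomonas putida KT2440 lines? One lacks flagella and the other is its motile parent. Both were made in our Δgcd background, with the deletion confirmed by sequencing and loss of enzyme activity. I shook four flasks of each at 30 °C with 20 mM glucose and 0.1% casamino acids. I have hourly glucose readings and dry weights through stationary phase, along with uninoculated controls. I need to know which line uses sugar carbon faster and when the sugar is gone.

Your glucose readings will do the job. They become misleading when aerated pseudomonads or Burkholderia oxidize glucose to extracellular gluconate, which can hold most of the sugar carbon after the glucose has gone. Consumption then has to be calculated from glucose plus gluconate and any 2-ketogluconate, and a mere gap in a genome annotation would not excuse you from that. Your lines, however, have a functionally confirmed deletion of the known enzyme responsible in KT2440. They import glucose directly, so use the ordinary calculation.

1. Take the starting concentration, G(0), from your measured medium. Check that the uninoculated controls stay steady, so that evaporation or assay drift is not distorting the curves.

2. For every flask and time, calculate sugar carbon consumed as 6 × [G(0) − G(t)] mmol/L, with G in mM. A fall from 20 to 8 mM, for instance, would mean 72 mmol of carbon per litre.

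3. Plot glucose and dry weight against time, and identify the exponential phase in each flask. Within that window, divide the glucose lost in mmol/L by the biomass gained in g/L, then multiply by the specific growth rate per hour. This gives glucose uptake in mmol per gram per hour. Multiply by six to express it as carbon.

4. Compare the lines using the four flasks as your replicates, and report the difference with a confidence interval.

5. Report exhaustion as falling between the last sample with detectable glucose and the first without it. Your sampling locates this to about an hour.

6. Check that the dry weight gained is reasonable for the carbon removed. The casamino acids also contribute to growth, while some glucose carbon is respired or secreted, so label your result as consumption instead of assimilation.

You can finish all of this with the data you already have.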